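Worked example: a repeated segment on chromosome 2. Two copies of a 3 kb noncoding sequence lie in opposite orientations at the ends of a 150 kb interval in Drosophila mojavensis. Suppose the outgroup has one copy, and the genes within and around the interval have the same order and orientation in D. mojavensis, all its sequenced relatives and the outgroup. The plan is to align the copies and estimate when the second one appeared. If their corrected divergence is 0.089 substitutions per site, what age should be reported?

Convert the divergence directly to time with T = K/(2r). Here K is the number of substitutions per site separating the copies, and r is the Drosophila neutral rate, 0.0111 substitutions per site per million years. The factor of two appears because each copy has been accumulating changes since the duplication.

Inverted copies at the ends of an interval call for more thought when that interval has been flipped and their divergence is being used to date the flip. An inversion can break between copies that already exist, in which case their age exceeds its own. In this example, gene order and orientation are the same in every species. Only the extra copy faces backward, and there is no inversion of the interval to date. The event of interest is the duplication itself, which is what copy divergence measures.

The full procedure has four steps.

1. Delimit the repeated sequence. Align the two ends of the interval with each other and with the corresponding outgroup region. BLASTN with an E-value of 1e-3 and word size 7 is a suitable starting point. The outgroup alignment also shows which copy occupies the ancestral position.

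2. Choose the sites. Because this segment is noncoding, use the aligned noncoding positions, leaving out gaps and the unique sequence on either side.

3. Obtain K. Count the differences, divide by the number of positions compared, and correct for repeated substitutions at the same site. The value supplied in this example, 0.089, already includes that correction.

4. Divide by twice the rate. The copies move apart at 0.0222 substitutions per site per million years, so T = 0.089/0.0222, which is approximately 4.0 million years.

Report that the second copy arose about 4 million years ago, giving the divergence and the neutral rate alongside the estimate.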